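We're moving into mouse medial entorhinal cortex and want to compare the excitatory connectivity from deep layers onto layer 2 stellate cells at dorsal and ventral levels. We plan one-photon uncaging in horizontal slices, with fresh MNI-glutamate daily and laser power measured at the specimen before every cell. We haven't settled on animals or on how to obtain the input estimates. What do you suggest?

Laser drift between dorsal and ventral recordings is the usual fear, and your power measurements take care of it.

Equal light need not recruit equally, though, because it activates local inhibition as well as your source cells. Whenever a test engages a fast counterforce, differences in that counterforce from place to place can pass for differences in the target.

In somatosensory slices, parvalbumin (PV) interneurons respond to uncaging first and probably cut off spikes in their excitatory neighbours, depressing the map more in some layers than others. Whether your deep layers behave that way needs testing. If they do, both estimates will be low, and the more inhibited level could falsely appear less connected.

I'd use halorhodopsin to take PV cells out briefly, since blocking GABA-A receptors invites epileptiform activity. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks beforehand. Expression reaches only 0.5–1 mm, so inject and inspect each level separately. Give 593 nm light from 7 ms before to 60 ms after every flash, at an intensity that abolishes evoked PV spikes. Check that the EPSC rate settles within roughly 10 ms, as a prolonged rise suggests polysynaptic recruitment. Map each cell with and without light, and if input grows, base your dorsal–ventral comparison on the silenced maps.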